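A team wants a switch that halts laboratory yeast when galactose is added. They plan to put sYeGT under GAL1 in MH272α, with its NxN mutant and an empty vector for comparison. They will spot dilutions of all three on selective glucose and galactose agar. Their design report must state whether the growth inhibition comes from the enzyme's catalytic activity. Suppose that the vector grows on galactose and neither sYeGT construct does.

**1. Does this show that catalysis is unnecessary?**

No. Equal inhibition on galactose leaves the question open. In this strain, the two forms of sYeGT separate on glucose, where wild type reduces growth and NxN grows. Reading only the induced plate hides that difference.

**2. How should the team make the comparison?**

They should keep fresh transformants in selective glucose medium, match them at an A600 of 1.0, and spot 4 µL of fivefold dilutions with all three constructs on each plate. After three to five days at 30 °C, they should score wild type and mutant against the vector on glucose. With densities matched, a weak wild-type row is a result and should not be corrected as a loading mistake. They should also compare protein levels after brief induction, because a less abundant mutant could grow better too.

**3. What belongs in the report if only wild type lags on glucose and the protein levels are similar?**

They should report that inhibition on glucose depends on catalysis, and that their switch already slows growth in its intended off state.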